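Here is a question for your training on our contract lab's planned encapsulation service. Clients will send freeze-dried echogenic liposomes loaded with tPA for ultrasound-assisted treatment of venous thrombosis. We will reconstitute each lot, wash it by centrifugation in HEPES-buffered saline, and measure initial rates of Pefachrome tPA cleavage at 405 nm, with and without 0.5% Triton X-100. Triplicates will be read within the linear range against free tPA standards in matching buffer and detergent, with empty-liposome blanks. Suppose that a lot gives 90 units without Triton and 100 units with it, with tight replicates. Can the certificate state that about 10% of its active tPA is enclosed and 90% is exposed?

The proposed calculation is (100 − 90)/100, or 10% enclosed. It assumes that, without detergent, the substrate reaches all exposed enzyme and none of the enclosed enzyme.

Matched standards account for Triton's effect on free tPA, empty-liposome blanks address scattering, and linear initial rates exclude substrate exhaustion. Tight replicates make the ten-unit difference credible. Washing removes most free enzyme, although it may also lose buoyant, gas-containing vesicles, so the result describes the recovered material.

The remaining question is where the substrate can go. These liposomes have been frozen, dried and rehydrated, and echogenic formulations generally rely on drying-induced bilayer disruption to take up air. Their membranes cannot be assumed to reseal completely. Pefachrome tPA is a small peptide of several hundred daltons, whereas tPA is roughly 65 kilodaltons. A defect could therefore admit substrate while retaining enzyme throughout the wash. The released p-nitroaniline absorbs at 405 nm whether it forms inside or outside a vesicle, so enclosed enzyme would be counted as exposed. Results are mixed across laboratories on whether this happens in such liposomes.

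For example, a lot with 10 units inside sealed vesicles and 90 outside would give the stated readings. So would a lot with 20 units outside and 80 inside permeable vesicles, working at seven-eighths of their unrestricted rate. Enclosure is 10% in one and 80% in the other, and none of the planned controls distinguishes them. The actual permeability of this lot is unknown, but the calculation depends entirely on it.

Certifying that split thus risks seriously understating encapsulation. The certificate should report only that 90% of the washed preparation's activity is measurable without detergent and 10% is revealed by it. Before the service reports location, the assay needs validation with a macromolecular probe, such as the inhibitor PAI-1, testing whether activity survives in untreated liposomes at a dose that abolishes it after lysis.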